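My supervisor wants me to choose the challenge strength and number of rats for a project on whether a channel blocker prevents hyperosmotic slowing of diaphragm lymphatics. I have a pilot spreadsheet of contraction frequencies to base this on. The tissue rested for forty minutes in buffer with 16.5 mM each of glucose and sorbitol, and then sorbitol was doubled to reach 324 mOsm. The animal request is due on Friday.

The calculation needs the size of the osmotic effect, and this spreadsheet cannot supply it. Sorbitol slows these vessels without any osmotic change, by around a fifth at the lower dose and around half at the higher one when it replaces glucose. The pilot probably overstates my effect, even as a percentage of baseline, so I could order too few rats. A working blocker might also appear to fail against the slowing caused by sorbitol.

I will request a fresh pilot. Glucose comes first, since a little over 20 mM already inhibits mouse popliteal lymphatics. I will compare our levels with about 5 mM and use only non-suppressive ones. Next I will confirm that a mannitol control tracks glucose-only buffer at equal osmolarity. If 16.5 mM glucose is acceptable, control gets 16.5 mM mannitol and challenge gets 33 mM.

The forty-minute rest must move to glucose-only buffer, because I can trust mannitol for only about 20 minutes altogether. That leaves five for baseline and fifteen for challenge. I will calculate animal numbers from the late difference against time-matched controls.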